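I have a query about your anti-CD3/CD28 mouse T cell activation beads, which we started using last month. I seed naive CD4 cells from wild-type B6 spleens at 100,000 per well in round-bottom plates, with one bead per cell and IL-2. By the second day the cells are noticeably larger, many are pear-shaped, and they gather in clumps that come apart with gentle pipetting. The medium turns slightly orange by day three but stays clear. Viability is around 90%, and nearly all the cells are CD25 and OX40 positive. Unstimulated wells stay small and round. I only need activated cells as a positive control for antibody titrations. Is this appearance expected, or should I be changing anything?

Yes, this is exactly how well-activated mouse CD4 cells should look, and you don't need to change anything. The cells enlarge as they become blasts, the pear shape reflects their polarisation and movement, and the loose clumps are cells gathering around beads and each other. Clear, slightly orange medium is normal acidification from growth. With 90% viability and nearly uniform CD25 and OX40 expression, you have a good positive control.

For the titrations, a few practical points will help:

- Harvest at the right time for the marker. Days two to three suit CD25 and OX40, whereas CD69 is best within the first 24 hours. Intracellular cytokines generally need four to five hours of restimulation with PMA, ionomycin and brefeldin A.
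- Remove the beads before staining. Pipette thoroughly to release attached cells, place the tube on a magnet for one to two minutes, and collect the cells in the supernatant.
- Mix activated and unstimulated cells roughly equally, so that every tube contains positive and negative populations. Freshly isolated cells make better negatives if the unstimulated wells have started dying.
- Include a viability dye and widen the scatter gate to capture the blasts. They are more autofluorescent than resting cells, so run an unstained sample of the same mixture.
- Test six to eight twofold dilutions, starting at about twice the recommended concentration. Keep cell number, volume, time and temperature as they will be in your experiments, and choose the lowest concentration that gives a near-maximal stain index.

If you are titrating anti-CD3 or anti-CD28, use fresh cells, because bead stimulation can reduce or mask those targets.

To keep the cultures beyond day three, split them about 1:2 into fresh medium with IL-2 whenever they become crowded or start turning yellow. You can also freeze spare activated cells in aliquots for later titrations, checking once that your markers survive thawing.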